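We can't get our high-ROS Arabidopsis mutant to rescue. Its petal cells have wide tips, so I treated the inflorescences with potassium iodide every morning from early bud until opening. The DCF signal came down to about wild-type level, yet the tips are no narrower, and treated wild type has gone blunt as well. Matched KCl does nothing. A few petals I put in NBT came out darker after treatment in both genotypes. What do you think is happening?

My best bet is that KI is changing the mix of ROS without restoring the normal state. In Arabidopsis petals, daily iodide can raise superoxide while lowering peroxide, apparently because peroxide restrains superoxide accumulation. That fits your darker NBT in both genotypes. DCF is a general oxidation indicator that responds poorly to superoxide, so it could look normal while the cells remain abnormal. The blunt wild type matters most, because a treatment that causes the phenotype itself can't give a fair test of rescue. KCl rules out the salt, but not iodide stress.

The next possibility is that you are overshooting. Conical cells appear to need ROS within a window, so daily dosing may take peroxide too low at the critical stage, whatever the level in open flowers. The DCF drop could also be partly artificial, since iodide quenches fluorescein dyes. Finally, the mutant's wide tips may not depend on its ROS at all, but this experiment can't show that yet.

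KI doesn't raise superoxide in every tissue, and the rise may not be what widens tips. So I'd first repeat the NBT properly, on ten or so stage-matched petals per group from several plants, with DAB on sister petals. Rinse well, and include buds whose cells are still forming cones. Alongside, treat both genotypes with your current KI dose, a third and a tenth of it, and add Tiron (start at 1 to 5 mM) or n-propyl gallate (up to 5 mM) alone and with KI. The combination is exploratory. Titrate until NBT matches mock-treated wild type and no further, because superoxide scavenging can itself widen tips. Measure tip width and cone height blind.

If the superoxide scavenger lightens the NBT and prevents blunting by KI, superoxide is the likely culprit. If a lower KI dose narrows the mutant while sparing wild type, you were overshooting. If DAB hasn't fallen, distrust the DCF result. Should KI fail throughout, try 1 to 5 mM dimethylthiourea, or cross in an rboh mutation or a catalase overexpressor. Only if both species return to normal and the tips stay wide would I look to a ROS-independent cause, starting with cortical microtubules.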